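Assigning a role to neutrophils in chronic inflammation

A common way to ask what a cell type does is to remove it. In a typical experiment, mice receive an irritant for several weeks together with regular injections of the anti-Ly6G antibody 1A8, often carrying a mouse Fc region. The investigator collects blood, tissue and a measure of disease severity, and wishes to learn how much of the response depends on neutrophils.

Complete neutrophil depletion with murinized 1A8 can be accompanied by increased monocytes in blood and inflamed skin. Because monocytes are themselves inflammatory, demonstrating neutrophil loss alone leaves both positive and negative outcomes ambiguous.

Validation must therefore measure both populations. Blood is sampled at baseline, a day after each dose and before redosing, and tissue at termination. Gates must avoid the masked Ly6G antigen, relying instead on CD45, CD11b, Ly6C, Siglec-F and CD115. Absolute counts are divided by those of inflamed isotype controls and reported with confidence intervals. Proportions are unsuitable, since removing half the leukocytes doubles every remaining share.

When monocytes rise, interpretation waits for a repeat using a regimen shown to leave them unchanged. Rat 1A8 is a candidate, although it depletes less efficiently and requires identical validation. Genetic neutropenia is another. Agreement between regimens is informative provided both substantially reduce tissue neutrophils.

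The supporting evidence is narrow and gives no typical size for the increase, so each laboratory should measure it in its own strain.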